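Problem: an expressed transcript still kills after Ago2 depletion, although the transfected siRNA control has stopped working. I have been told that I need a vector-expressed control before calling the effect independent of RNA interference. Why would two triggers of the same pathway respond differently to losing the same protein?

The cause is unsettled. In human colon cancer cells, Ago2 loss blocks transfected siRNA toxicity but leaves expressed shRNAs toxic. Seed repression needs no slicing, so sustained expression might let guides use the other three Argonautes. Guide sequence, potency or additional non-RNAi toxicity could also explain it.

Findings differ among labs, so test your cells with a seed-acting shRNA and a scrambled partner, expressed like your transcript. Count your failed rescue against RNAi only if that shRNA is rescued. If it still kills, as expected, keep RNAi among your candidate mechanisms.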